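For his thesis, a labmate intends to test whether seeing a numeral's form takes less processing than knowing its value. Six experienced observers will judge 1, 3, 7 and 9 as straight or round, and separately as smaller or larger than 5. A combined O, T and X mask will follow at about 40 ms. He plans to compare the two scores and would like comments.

Most people would match average accuracy and compare d′, but shape's usual advantage survives bias-free scoring. This mask conceals 1 and 7 most, and only shape groups them. Answering "straight" on unseen trials is the likely cause, although shape might also require less information.

He should add detection trials, half blank, and test about seven delays. He should then fit accuracy as s+(1−s)g, with visibility curves s per digit and guessing g per task, against a version with curves per task. An AICc over 10 lower for digits means processing need not differ. Failing that, he should call the gap unexplained.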